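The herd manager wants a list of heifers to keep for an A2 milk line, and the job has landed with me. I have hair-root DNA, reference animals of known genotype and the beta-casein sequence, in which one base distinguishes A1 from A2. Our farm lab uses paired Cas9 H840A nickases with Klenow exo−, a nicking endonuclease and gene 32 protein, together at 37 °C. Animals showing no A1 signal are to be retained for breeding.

I'm selecting on absence of signal, so feeble amplification would put carriers into the breeding line. I need the variant in a required PAM base or the protospacer base beside it, if the locus allows. But discrimination is useless unless both primers sustain exponential growth.

When I trace a first copy, it ends at the inner boundary of the other protospacer, because Klenow seemingly can't push Cas9 away. The return primer can then use only its 3′ overhang, in a duplex softened by gene 32 protein. A full-length Tm would credit it with some 16 pairs that don't exist.

After each nicking-site tail and 16-base flap match, I'll therefore add inward bases until **those bases alone give a nearest-neighbor Tm above 50 °C**. I expect to need 15–25. Adjusting the flap match would gain me little.

The mechanism is inferred and the cutoff is a rule of thumb, so known heterozygotes must be probe-positive, and A2 homozygotes and no-Cas9 tubes negative. Each heifer's extract must also amplify a control locus, with primers built the same way, before she makes my list.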